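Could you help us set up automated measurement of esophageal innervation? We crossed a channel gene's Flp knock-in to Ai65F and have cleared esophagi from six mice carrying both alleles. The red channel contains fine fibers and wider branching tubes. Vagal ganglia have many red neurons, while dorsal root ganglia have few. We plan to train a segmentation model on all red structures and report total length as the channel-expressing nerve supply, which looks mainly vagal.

Settle what belongs in the training labels first. Those tubes may be vessels, which Ai65F can label in the esophagus and other viscera without Flp. Your model would count that background as nerve in every mouse.

1. Clear and image esophagi from mice carrying Ai65F alone, keeping reporter dosage, staining and acquisition the same. Include both kinds of ganglia. Vascular background is not widely characterized, so establish it in your colony.

2. Counterstain both genotypes with lectin and a neuronal marker. Judge fibers and vessels separately, because fibers can require Flp while adjacent vessels do not.

3. Annotate only Flp-dependent fibers as targets, and supply red vessels as negative examples. Confirm that the model finds essentially no target length in held-out controls.

4. Test labeled and unlabeled neurons from each ganglion for channel transcript or agonist responses. Sensitivity is labeled positive cells divided by all positive cells. A cross can capture most vagal expressers while missing most spinal ones.

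Until sensitivity is known, report labeled fiber length and withhold the claim that the supply is mainly vagal.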